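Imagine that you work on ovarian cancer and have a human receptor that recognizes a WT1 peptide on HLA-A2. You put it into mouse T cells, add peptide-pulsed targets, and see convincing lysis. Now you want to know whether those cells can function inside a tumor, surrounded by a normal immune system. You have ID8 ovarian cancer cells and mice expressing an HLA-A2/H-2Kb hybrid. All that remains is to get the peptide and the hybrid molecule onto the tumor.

Move too quickly and you may blame the tumor environment for suppressing T cells that were never stimulated. You would probably tether peptide, mouse β2m and heavy chain into a single-chain trimer, adding Y84A or a disulfide trap. In this hybrid, either choice can mean no recognition at all.

So remember three things: human β2m, tyrosine left at 84, and histidine 74 changed to leucine, counting along the mature protein. Draw it with me. We start with the human β2m leader and the peptide, then fifteen glycine-serine residues without cysteine, mature human β2m, twenty glycine-serine residues, and our anchored hybrid chain.

Which of the three does the work? We don't know, and experience with the design is limited. That is why you stain for human β2m and then demand killing and cytokine release beyond what an irrelevant peptide construct gives. Keep pulsed cells with untethered heavy chain as your positive control. If only those work, vary the β2m and the groove independently. Once you have recognition and normal tumor growth, you can ask about suppression.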